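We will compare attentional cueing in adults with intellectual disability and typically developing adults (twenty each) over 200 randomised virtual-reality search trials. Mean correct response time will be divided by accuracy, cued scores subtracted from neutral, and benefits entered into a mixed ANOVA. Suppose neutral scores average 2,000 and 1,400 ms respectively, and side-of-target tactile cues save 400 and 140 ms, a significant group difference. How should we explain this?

Because the group with intellectual disability is slower at baseline, we first need to ask whether general slowing could produce its larger saving. Its neutral scores are about 1.43 times those of the comparison group, so uniform scaling would turn a 140 ms benefit into 200 ms. The observed 400 ms is twice that, amounting to 20% of baseline against 10%. A fixed extra delay in perceiving or moving would explain even less, since it cancels in the subtraction. Neither form of slowing accounts for the pattern.

We will report percentage benefits alongside milliseconds, with their own confidence interval, and show response time and accuracy separately so that readers can see where the gain arises.

We will read the result as showing that tactile cues help both groups search, and help adults with intellectual disability more, both absolutely and proportionally. The likely explanation is that an external signal directing attention to the correct side is worth more to people whose unaided search is less efficient, narrowing the gap here from 600 to 340 ms.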